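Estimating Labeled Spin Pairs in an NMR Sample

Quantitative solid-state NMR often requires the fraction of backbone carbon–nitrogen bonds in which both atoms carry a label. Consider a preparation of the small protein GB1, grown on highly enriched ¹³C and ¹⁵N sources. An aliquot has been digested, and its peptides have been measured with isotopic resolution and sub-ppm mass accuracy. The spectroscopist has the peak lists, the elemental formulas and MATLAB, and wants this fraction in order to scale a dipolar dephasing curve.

Different combinations of carbon and nitrogen enrichment can produce nearly the same peak heights, and are distinguished mainly by the 6.3 mDa gap between the two isotope shifts. Recovering both values therefore demands about 1 ppm accuracy from the calculation as well as the spectrometer.

The calculation can be the weaker of the two. When MATLAB's isotopicdist is given nearly complete enrichment and otherwise default settings, its errors can exceed 5 ppm for peptides and 15 ppm for proteins. Its Fourier settings and mass reference, designed for natural abundance, are probably responsible. These sizes rest on little evidence, and neither a constant offset nor a wider window is an established remedy.

Use a direct centroid calculator, such as emass, and verify it. At 100% labeling it should reproduce, well within 1 ppm,

M = M₀ + 1.0033548 nC + 0.9970349 nN,

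where M₀ is the unlabeled monoisotopic mass and nC and nN are the atom counts. At the expected enrichment, its mean mass should equal the summed abundance-weighted atomic masses. Then compare it with the measured peaks.

Select large, intense peptides, since small ones constrain nitrogen poorly and weak ones can converge falsely. Simulate a grid of both enrichments, narrowing the spacing to 0.1 percentage point. Set each pattern's tallest peak to 100, pair peaks within 1 ppm, and enter zero observed intensity wherever a simulated peak lacks a partner. Minimize RMSE = √mean[(simulated − observed)²].

A credible solution occupies a compact well inside the grid and scores below about 10. Where 1 ppm is unattainable, measure one enrichment separately and fit the other.

For uniform, independent labeling, the required pair fraction is the product of the two fractional enrichments. Excess envelope width or an unexplained low-mass tail suggests mixed labeling levels, and the fraction should then be given as a range.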